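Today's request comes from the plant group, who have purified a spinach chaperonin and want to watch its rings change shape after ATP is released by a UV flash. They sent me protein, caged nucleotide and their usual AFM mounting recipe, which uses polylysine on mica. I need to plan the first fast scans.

I need these subunits free to move. Polylysine could hold them so tightly that healthy rings look inactive. I will try uncoated mica, pretreated for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0, then rinsed into imaging buffer. Some sliding is acceptable, since I can find the rings in each frame, align them and average about ten at each time after the flash. Support for this comes only from the channel P2X4, so I will compare surfaces and take the loosest one that still permits imaging.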